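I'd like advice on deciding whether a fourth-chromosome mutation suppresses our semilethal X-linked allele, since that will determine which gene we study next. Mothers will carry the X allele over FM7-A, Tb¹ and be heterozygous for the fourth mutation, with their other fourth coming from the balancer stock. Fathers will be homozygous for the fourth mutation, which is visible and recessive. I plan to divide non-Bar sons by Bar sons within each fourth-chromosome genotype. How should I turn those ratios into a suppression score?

Your denominator is made of FM7-A, Tb¹ males, and their survival can depend on which fourth they inherit. Treat that balancer as an X;4 translocation, with essential X-tip genes on an unmarked fourth, Ts(4). Bar sons homozygous for your fourth mutation lack Ts(4) and die. The ratio would then suggest enormous suppression even if your genes never interact. Non-Bar sons can also inherit Ts(4) unseen, giving your comparison group extra X-tip genes and rDNA.

I would proceed as follows.

1. Rebalance the allele over another X balancer, allowing a few generations.
2. Replace the fourths from the old stock as well, to remove Ts(4).
3. Run a pilot, counting each sex separately, and confirm that all four classes of sons appear.
4. Calculate non-Bar sons divided by Bar sons among fourth-chromosome homozygotes, and divide that by the same ratio among heterozygotes.
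5. Repeat with a wild-type X in place of your allele.

Pursue the gene as a suppressor only if the rebuilt cross consistently scores above that control.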